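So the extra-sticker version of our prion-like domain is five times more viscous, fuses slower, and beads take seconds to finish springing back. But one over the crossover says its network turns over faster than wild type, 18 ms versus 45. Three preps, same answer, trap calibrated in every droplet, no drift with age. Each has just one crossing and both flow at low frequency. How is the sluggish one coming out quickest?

Most likely both results are right, and the crossover isn't reporting the mutant's slowest relaxation. One over the crossover equals that time only for a single Maxwell mode. With two, it slides toward the fast time once the fast mode's viscosity exceeds roughly a quarter of the slow mode's. Extra stickers can add a weak, slow population of connections that dominates viscosity and recoil while faster motions set the crossing.

For illustration, combine a 100 Pa mode at 18 ms with a 3 Pa mode at 2 s. The slow one supplies over three quarters of the viscosity, yet the material flows at low frequency and crosses only once, near the fast mode. Your reproducibility and calibration make an instrument fault unlikely, so I'd start with the existing data.

1. Fit each construct's G′ and G″ together to one and then two Maxwell modes, using log residuals and ω in rad/s. Keep the second only if it clearly improves the fit, and bootstrap over preps. Terminal flow requires slopes of 2 for G′ and 1 for G″ on log axes, and G″ exceeding G′ isn't enough. A shoulder or shallower G′ in the mutant is the quickest sign of slow modes.
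2. Plot G′/(ωG″) against frequency. Its low-frequency plateau gives a viscosity-weighted mean time, which still falls short of the slow time. If it is still climbing at your lowest reliable frequency, you have only a lower bound.
3. Check whether the trap was on during recoil. A bead returning to a trap takes about 6πηa/k, with bead radius a and stiffness k, which can be seconds even in a simple liquid. Recoil with the trap off indicates stored elastic stress.
4. Compare the crossover moduli. If the mutant really were a single faster mode, five times the viscosity would require about 12.5 times the modulus. That is the main alternative, and slower fusion would fit it, but seconds of trap-free recoil would not.

If the spectra don't reach down to one over the slow time, measure lower frequencies or run creep and recovery on both constructs, recording for 30 to 60 seconds at two small forces to check linearity. Rank by the slow time, which is usually read as network reconfiguration, though that assignment is inferred. Also report viscosity, the fast time and the modes' viscosity ratio, and call 18 and 45 ms crossover times, without equating them with sticker lifetimes.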